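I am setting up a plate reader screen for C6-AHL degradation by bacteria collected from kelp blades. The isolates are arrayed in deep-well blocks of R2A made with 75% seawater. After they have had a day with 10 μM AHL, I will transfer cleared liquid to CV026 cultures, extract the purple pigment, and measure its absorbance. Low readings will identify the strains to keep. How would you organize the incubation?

Most people would pipette AHL straight into the growth blocks. However, seawater R2A alone can leave CV026 colorless, and a reader would then flag every well. Centrifuge the grown blocks, aspirate all the medium, and resuspend the pellets to their original volume in phosphate-buffered saline containing 10 μM C6-AHL. Shake at 30°C for up to 24 hours, then spin again and assay the liquid. Carry cell-free buffer wells with and without AHL through every block, and trust low readings only when those with AHL yield strong pigment.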